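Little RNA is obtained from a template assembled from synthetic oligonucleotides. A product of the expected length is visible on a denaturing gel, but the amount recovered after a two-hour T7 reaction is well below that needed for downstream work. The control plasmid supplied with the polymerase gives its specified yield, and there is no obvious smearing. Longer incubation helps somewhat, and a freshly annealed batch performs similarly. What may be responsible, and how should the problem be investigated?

The likeliest cause is inefficient initiation on the synthetic template, since the plasmid control clears the enzyme and reagents. Short transcripts need many more initiation events to give the same mass, so plasmid conditions often underperform. Titrate the template from 0.1 to 2 µM and incubate for four to six hours at 37 °C, using about 4 mM of each NTP and 25 mM magnesium.

Check the design next. Yield is best when the transcript begins with two or three guanosines, and early uridines encourage abortive products. The promoter must be double stranded, preferably without nicks and with about five extra base pairs upstream. If two oligos must meet near −12, put that junction in the template strand, since a nontemplate nick there can slow transcription even when annealing is complete. If the RNA's start cannot change, a self-cleaving hammerhead leader allows a favorable initiation sequence.

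Poor oligo quality is another possibility that reannealing would not correct. PAGE-purified strands or a PCR-amplified, fully duplex template should help.

To distinguish these, run the titration alongside a PCR-amplified version and examine the crude reactions on a 15 to 20% denaturing gel. Improvement with concentration indicates limiting template, while a better PCR template implicates a promoter nick, assembly or oligo quality. Poor yield from both points to the sequence. Also compare equal fractions before and after cleanup, because many columns lose RNA below 200 nucleotides. If yield remains modest, scale up the volume and precipitate with ethanol and glycogen.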